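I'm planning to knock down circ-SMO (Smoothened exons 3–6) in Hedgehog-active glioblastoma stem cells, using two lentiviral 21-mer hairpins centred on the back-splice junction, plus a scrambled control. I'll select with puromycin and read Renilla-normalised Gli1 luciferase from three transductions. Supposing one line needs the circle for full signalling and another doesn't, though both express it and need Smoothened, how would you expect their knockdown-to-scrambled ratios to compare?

A transduced cell begins making hairpin over the first day or two and loads the guide into Argonaute, which then encounters both circular and linear SMO RNA. Each half of the junction also occurs in the linear message, so ordinary Smoothened could conceivably be silenced, lowering signalling in both lines. However, a centred guide finds only about 10 or 11 contiguous matching bases at either linear site. Efficient cleavage needs pairing through the seed and well past the central cut site, which only the circle provides. The remaining seed match lies in coding sequence, where passing ribosomes make repression weak. Erasing the contrast would take a substantial loss of Smoothened, which is unlikely from such pairing.

Over the following days, the cell sits in puromycin while the circle and any protein made from it decline. If it needs the circle, its signalling weakens and it may divide more slowly, allowing neighbours with poorer knockdown to gain ground. Weeks of passage could hide the effect, but a short selection should only trim it.

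The cell must also remain Hedgehog-active through dissociation, selection and reporter delivery. Prolonged serum exposure could differentiate it, but brief handling in stem cell medium should preserve its state. Scrambled cells undergo the same handling, and Renilla corrects for differences in cell number and reporter delivery.

The circle-dependent line should therefore have the lower knockdown-to-scrambled ratio, clearly below one with both hairpins, while the independent line should stay near one. Their shared need for Smoothened does not change this, because the linear message is largely spared. Junction-specific and linear-specific RT-qPCR at the time of the reporter reading would confirm comparable, selective knockdown in both lines.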